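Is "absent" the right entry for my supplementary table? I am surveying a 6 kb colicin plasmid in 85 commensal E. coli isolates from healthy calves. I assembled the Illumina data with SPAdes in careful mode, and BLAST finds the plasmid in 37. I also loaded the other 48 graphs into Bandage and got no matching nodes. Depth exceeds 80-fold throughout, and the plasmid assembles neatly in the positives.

For now, write "not detected in the assembly" and give 37 of 85 as a minimum. Bandage shows the same simplified graph that produced your contigs. SPAdes occasionally loses a whole plasmid from both, even at high depth and even when it assembles that plasmid in other isolates. Only the reads can reveal this.

For all 48, combine the plasmid reference with the isolate's contigs and map the trimmed reads, treating shared regions as ambiguous. Compute breadth (covered plasmid bases / plasmid length) and relative depth (median plasmid depth / median chromosomal depth). Cutoffs are not established, so derive them from verified carriers and negative controls.

Near-total breadth at a carrier's usual depth means presence. Hits to mobile elements alone do not, and trace depth suggests contamination or carriage by few cells. Rerun with plasmidSPAdes too, especially for new positives, though an empty result there proves nothing. Use PCR on the sequenced DNA for borderline isolates.

Those without plasmid-specific coverage become "not detected in the reads", which still allows for loss at the bench.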